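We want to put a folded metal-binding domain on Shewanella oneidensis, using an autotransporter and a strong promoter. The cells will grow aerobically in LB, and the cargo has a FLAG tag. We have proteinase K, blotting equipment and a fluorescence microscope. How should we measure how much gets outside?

Digestion would mean inferring location from disappearance, yet treatments can remove unintended targets while hardier ones look fine. Fixing and clearing rice leaves can extinguish one fluorescent protein and spare another, possibly through poor fixative penetration.

Here, a strained envelope might admit protease while an anchored control survives, inflating apparent display. That needs checking in Shewanella, but in E. coli a difficult fusion can leave about 90% of OmpA and barely over half of soluble periplasmic SurA. Even a halved fusion band may then be largely internal.

Split each induced culture, starting with 100 µg/ml proteinase K for 30 minutes at 37 °C against a mock, and stop with PMSF. Blot the fusion alongside a soluble periplasmic marker. Accept only loss clearly beyond the marker's, and confirm it by FLAG staining without permeabilisation.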